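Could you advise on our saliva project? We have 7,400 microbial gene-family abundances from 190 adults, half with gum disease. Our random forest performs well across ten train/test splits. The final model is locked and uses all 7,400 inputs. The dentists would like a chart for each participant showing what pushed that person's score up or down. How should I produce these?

Most people would try SHAP, and here you should. Compute each participant's values, confirm that they sum with the baseline to the prediction, and plot them, noting that correlated genes share credit.

Gini averaged over about 20 forests becomes preferable when you intersect knee-point selections across splits, where SHAP can leave nothing despite similar accuracy. Evidence for that is mixed, so compare both if you ever build such a list. Inspect early rounds then too, since pruning easily separated classes can silently discard informative genes. Your locked model keeps every input, so neither problem arises.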